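Functions in a protein share parts and borders, so removing one often removes another, and the first then looks more necessary than it is. Two things I've read make this concrete.

The protease SPPL2c raises the abundance of a partner protein, and mutating its catalytic aspartates stops this. That seems to implicate cutting. However, the same residues help it bind and shelter the partner, and a mutation elsewhere that also prevents cutting leaves the partner stabilised.

In antibody mapping, a sugar is restored to a bare patch on HIV's envelope, and antibodies that stop working are assigned to that patch. But the mutation also defeats antibodies to an adjacent site, so the patch collects credit for both groups.

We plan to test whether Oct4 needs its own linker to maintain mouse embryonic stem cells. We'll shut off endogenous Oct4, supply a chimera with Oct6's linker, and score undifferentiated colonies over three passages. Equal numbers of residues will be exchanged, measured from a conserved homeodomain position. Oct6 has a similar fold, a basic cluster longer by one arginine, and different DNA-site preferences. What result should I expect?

The segment I'm replacing abuts something else that works, and my cut may alter both. The linker stands where cleavage and the bare patch stood, and the cluster where binding and the adjacent site did. Equal counting treats Oct6's leading arginine as linker and so extends Oct4's cluster. In reprogramming, that residue seems to reduce partial activity to nothing. Maintenance could be more forgiving, so I can only suspect that we'd see too much differentiation and overrate the linker.

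Fortunately, my two elements needn't share a residue, as the protease's functions do. I'll treat each cluster as a block, align its first and last residues with the other's, and leave a gap inside Oct4's. Donor sequence will end before Oct6's block, and Oct4 will resume with its whole block, regardless of total length. I'll passage lines with and without the arginine alongside wild type at comparable protein levels, and report as a linker effect only what appears in both.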